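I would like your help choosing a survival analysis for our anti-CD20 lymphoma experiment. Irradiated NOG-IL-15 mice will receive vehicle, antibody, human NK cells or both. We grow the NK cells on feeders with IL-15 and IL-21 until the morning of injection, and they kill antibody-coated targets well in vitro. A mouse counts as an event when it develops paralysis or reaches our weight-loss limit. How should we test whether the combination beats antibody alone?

Use a log-rank test, but change the cell preparation first. Freshly activated NK cells can cause severe weight loss within two days, so your events could reflect toxicity instead of lymphoma. Rinsing at harvest does not remove that activation. Wash the cells and give them their final two to four days in cytokine-free RPMI with 10% serum, starting near one million per mL. Antibody-dependent killing appears to survive this rest. The evidence is sparse, so first check each donor for falling CD69, preserved CD16 and stable weight in irradiated recipients.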